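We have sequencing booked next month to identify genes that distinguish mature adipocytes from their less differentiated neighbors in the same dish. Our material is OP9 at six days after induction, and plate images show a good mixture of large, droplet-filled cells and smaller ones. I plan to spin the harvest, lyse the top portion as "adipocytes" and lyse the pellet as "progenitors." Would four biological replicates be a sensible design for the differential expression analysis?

Four is a reasonable start, but change how you obtain the two populations first. Your "progenitor" pellet will probably contain every stage, from about 7 to 40 µm, with many cells larger than 35 µm. The top may be almost empty. You would be comparing scant RNA with the whole culture, which replication cannot repair.

Use a spare dish for a pilot. Hold back an unspun portion, centrifuge the rest gently, and image the upper and lower fractions with lipid and nuclear dyes before lysing either. Check counts and diameters against the unspun portion, concentrating on cells over 30 µm, because support for OP9 pelleting is only qualitative. Other cultures, such as human marrow stroma, can yield floating adipocytes, for reasons nobody has established. If you do get a layer, harvest and wash it, but still check what remains below.

Otherwise, split the cells gently by size with a calibrated deterministic lateral displacement array. Conventional fluorescence sorting would deplete the large cells you want. Confirm diameter and droplet morphology in both outputs, then extract RNA. Label the smaller population "small cells," since many already contain lipid.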